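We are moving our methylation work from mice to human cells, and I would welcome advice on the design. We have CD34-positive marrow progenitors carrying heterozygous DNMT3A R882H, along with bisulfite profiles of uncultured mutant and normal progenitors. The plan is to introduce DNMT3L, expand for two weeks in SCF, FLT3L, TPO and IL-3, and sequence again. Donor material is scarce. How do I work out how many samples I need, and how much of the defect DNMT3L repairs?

Spend your first cells on finding out what culture does by itself. Mouse progenitors with the equivalent mutation, R878H, retain some DNMT3A activity and partly remethylate with empty vector, whereas Dnmt3a-null cells hardly change. Cytokines probably keep the enzyme highly expressed. A before-and-after comparison would assign any such gain to DNMT3L. The evidence comes from few replicates in one mouse culture system, so it needs checking in your cells.

1. Fix your regions by comparing the uncultured mutant and normal profiles. Call their means M and W, and use those regions throughout.

2. Carry empty-vector mutant cells through the entire two weeks. Calculate the share recovered as f = (pilot − M)/(W − M). Check the mutant allele fraction at both ends, since outgrowth of normal cells would also raise methylation.

3. Set the expected control to C = M + f(W − M). If you must request material before the pilot, use 0.5 provisionally. It is the top of a 0.25 to 0.5 planning guess for mouse cells.

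4. Calculate power for treated cells against C, taking W − C as the largest likely effect. With a fixed endpoint and constant variance, you need about 1/(1 − f)² times the samples that the uncultured gap suggests. That is nearly double at 0.25 and fourfold at 0.5.

5. Split each donor's cells among DNMT3L, empty vector and a wild-type DNMT3A positive control, and collect them on the same day.

6. Express the repair due to DNMT3L as (treated − C)/(W − C), replacing the predicted C with the measured one.

7. If you can obtain DNMT3A-null cells, test DNMT3L there too. The expectation from mice is no rescue. Should their controls gain methylation, inspect coverage over the deleted exons for cells that escaped deletion.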